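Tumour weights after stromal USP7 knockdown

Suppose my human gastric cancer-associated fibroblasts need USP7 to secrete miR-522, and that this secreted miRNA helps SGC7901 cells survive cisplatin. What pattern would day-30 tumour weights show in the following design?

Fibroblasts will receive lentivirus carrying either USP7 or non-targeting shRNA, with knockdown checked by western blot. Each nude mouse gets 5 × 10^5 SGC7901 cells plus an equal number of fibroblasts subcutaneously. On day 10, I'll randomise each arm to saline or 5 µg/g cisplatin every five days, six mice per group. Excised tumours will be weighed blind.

You should see the lightest tumours in mice given USP7-knockdown fibroblasts plus cisplatin. Control fibroblasts will keep supplying miR-522 and blunt the drug's effect, whereas knockdown fibroblasts will supply less, leaving more SGC7901 cells vulnerable.

You might wonder whether lentiviral transduction slows the fibroblasts, so that tumours are smaller simply because they have less stromal support. To create a difference between arms, however, transduction would have to burden one fibroblast population more than the other. Both receive lentivirus and express an shRNA, so at comparable viral doses that cost is shared. Each population also has its own saline group, which shows how well it supports growth without the drug. Transduction is therefore not a reason to expect a different pattern.

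On day 30, the two saline groups should have the heaviest tumours, with the knockdown group similar or somewhat lighter, since your premise does not specify an effect on untreated growth. Control fibroblasts plus cisplatin should give a partial reduction, and knockdown fibroblasts plus cisplatin should give the largest. The exact weights cannot be predicted from the design.

Compare each cisplatin group with its own saline group, testing the knockdown-by-treatment interaction in a two-way analysis of log tumour weight. The result your hypothesis predicts is a greater proportional reduction with cisplatin when the fibroblasts are depleted of USP7.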